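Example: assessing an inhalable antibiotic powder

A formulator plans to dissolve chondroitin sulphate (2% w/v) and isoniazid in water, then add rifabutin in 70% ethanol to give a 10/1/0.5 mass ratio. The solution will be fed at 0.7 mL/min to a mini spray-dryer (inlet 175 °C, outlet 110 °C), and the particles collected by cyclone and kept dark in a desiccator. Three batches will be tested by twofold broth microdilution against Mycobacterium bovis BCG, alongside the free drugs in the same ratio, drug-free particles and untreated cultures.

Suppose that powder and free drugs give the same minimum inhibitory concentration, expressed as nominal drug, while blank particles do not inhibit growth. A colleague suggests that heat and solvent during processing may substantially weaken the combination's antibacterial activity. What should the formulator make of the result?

I'll start with what the drugs actually experience. The inlet is at 175 °C, but evaporation keeps the droplets far cooler, and they dry within seconds. The powder may approach the 110 °C outlet temperature and stay warm in the collector, but by then little water remains for hydrolysis. Brief exposure to aqueous ethanol is mild for both drugs. To shift the MIC reliably by one dilution, processing would have to destroy roughly half the activity. That seems unlikely, and because concentrations are expressed as nominal drug, a large loss would have appeared as a higher MIC. The inactive blank argues against the carrier making up the difference.

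Could one drug hide damage to the other? Rifabutin is generally considerably more potent by mass against BCG, so it may set the endpoint even with twice as much isoniazid present. Isoniazid loss could therefore go unnoticed. I see little reason to expect extensive loss under these conditions, so this mainly limits what I can claim about each ingredient.

The formulator can reasonably conclude that spray-drying preserved the combination's activity against BCG in broth, within the resolution of a twofold dilution series. The result does not support the colleague's suggestion of substantial weakening. Smaller losses remain possible, and a claim that each drug is chemically intact would need an HPLC content assay, but the activity result stands as it is.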